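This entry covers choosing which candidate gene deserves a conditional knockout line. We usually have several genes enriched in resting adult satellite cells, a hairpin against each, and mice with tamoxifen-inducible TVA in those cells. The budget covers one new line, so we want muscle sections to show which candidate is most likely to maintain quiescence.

1. Leave muscle uninjured. Although RCAS favors dividing cells, injury activates controls too and obscures the ranking.
2. From three days after tamoxifen, give concentrated mCherry-shRNA RCAS by tail vein on three successive days. Repetition can label enough cells to score.
3. Fix three weeks later. Labeled scrambled cells should be over 95% Pax7+ and under 5% MyoD+, confirming a resting baseline.
4. Prioritize genes whose knockdown raises both MyoD and labeled fibers per labeled single cell, since these indicate activation.

Results differ among labs, so pilot the labeled fraction first.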